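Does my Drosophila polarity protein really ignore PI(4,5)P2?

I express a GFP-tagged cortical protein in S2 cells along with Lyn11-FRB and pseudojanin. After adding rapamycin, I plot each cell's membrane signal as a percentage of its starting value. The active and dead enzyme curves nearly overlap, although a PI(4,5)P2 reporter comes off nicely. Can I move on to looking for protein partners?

Not yet. Lyn11-FRB can itself reduce a protein's membrane localization, leaving little to release. Your dead control also contains it, and rescaling to 100% erases the loss.

Image the protein with and without the anchor at matched expression. Compare unnormalized 100 × M/(M + C), using mean membrane and cytosolic intensities. Then omit the anchor and express constitutively active 5-phosphatase IV for about 14 hours, alongside inactive enzyme. Loss only with active enzyme supports lipid dependence. This interference is known from just one protein in mammalian cells, so test it in yours.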